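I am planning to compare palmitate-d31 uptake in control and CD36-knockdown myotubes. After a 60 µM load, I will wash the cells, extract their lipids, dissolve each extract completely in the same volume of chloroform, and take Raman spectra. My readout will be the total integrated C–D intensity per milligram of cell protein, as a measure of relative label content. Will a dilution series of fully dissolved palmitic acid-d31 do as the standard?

Yes. Free acid standards cause trouble when band shape is fitted to estimate chain order, since oleic/palmitic-d31 mixtures cannot match the ordered droplets of palmitate-loaded, fixed HeLa cells. That job calls for phospholipid references. You are measuring the amount of dissolved label and fitting no shape.

Prepare a blank and dilutions in chloroform that bracket your extracts. Keep acquisition settings constant, subtract solvent background and baseline, and integrate over 2000–2300 cm⁻¹. Confirm linearity, convert areas to amounts, and divide by protein. Go ahead with your dilution series.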